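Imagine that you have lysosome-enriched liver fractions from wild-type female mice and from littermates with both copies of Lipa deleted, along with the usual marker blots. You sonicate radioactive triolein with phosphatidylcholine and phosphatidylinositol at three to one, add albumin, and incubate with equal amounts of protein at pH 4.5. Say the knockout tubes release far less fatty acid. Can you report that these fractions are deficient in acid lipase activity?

These numbers arise when enzymes reach the surface of an emulsified fat droplet and cut labelled fatty acid from the triglyceride. We extract that fatty acid, count it, and divide by time and protein. Any lipase that works at this pH can add to the total, so it matters which enzymes the droplet's coating favours.

You may remember that this can cause trouble. When the coating is nothing but phosphatidylcholine, liver fractions with no lysosomal acid lipase at all can run at close to the normal rate. Someone using that emulsion might miss a complete deficiency.

Now look at what went into our sonication tube. One part in four of the phospholipid was phosphatidylinositol. It carries a negative charge, and it favours lysosomal acid lipase over the other acid lipase activity in the fraction. Our substrate is already the appropriate one for this comparison.

So the straightforward reading is right. Express the rates as fatty acid released per hour per milligram of protein, compare the genotypes as you ordinarily would, and report the deficiency.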